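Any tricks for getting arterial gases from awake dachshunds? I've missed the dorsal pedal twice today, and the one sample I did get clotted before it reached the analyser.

Try the femoral artery, which is usually easier on those short legs, provided there's no bleeding disorder.

- Apply lidocaine and prilocaine cream 30 to 60 minutes beforehand, covered to prevent licking.
- Lay the dog on its side with the back supported and upper leg lifted. Steady the lower leg's pulse between two fingers and enter with a 25 gauge needle at about 45 degrees.
- Use a dry lithium heparin gas syringe. Expel bubbles, cap and immediately roll for 20 seconds, since poor mixing or slow filling probably caused your clot. Analyse within ten minutes.
- Have a helper press firmly for five minutes.

After two misses, stop or use ultrasound guidance. A venous gas plus pulse oximetry often suffices unless you need arterial oxygen tension.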